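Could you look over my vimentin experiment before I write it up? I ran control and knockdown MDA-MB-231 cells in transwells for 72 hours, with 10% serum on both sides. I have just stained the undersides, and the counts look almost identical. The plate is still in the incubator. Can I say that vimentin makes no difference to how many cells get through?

Reporting no effect could overlook cells that crossed and then let go, which vimentin knockdown can encourage in long, serum-fed assays. Keep that plate. Pellet the lower medium and count viable cells, then fix and count the well floors. Scale floor and membrane counts separately, multiplying the field average by surface area over field area. For each well, report underside cells, floor plus floating cells, and their sum. If knockdown raises the sum, more cells accumulated beyond the membrane, although division, survival and motility each need their own check.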